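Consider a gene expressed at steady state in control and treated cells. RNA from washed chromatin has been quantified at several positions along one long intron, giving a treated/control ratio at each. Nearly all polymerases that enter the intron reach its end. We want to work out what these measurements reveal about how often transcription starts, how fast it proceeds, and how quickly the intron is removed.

Abundance equals production rate times lifetime. Position x in an intron of length L is produced at the initiation rate F. It then waits (L − x)/v for polymerase moving at speed v to finish the intron, and 1/ks for processing. After excision, 5'-to-3' degradation at speed kd takes x/kd to reach it. If the sample contains a fraction f of excised introns, then

S(x) = F[(L − x)/v + 1/ks + fx/kd].

The slope is therefore F(f/kd − 1/v). Treating chromatin as purely nascent sets f to zero, but washing may leave lariats behind. When f/kd approaches 1/v, position disappears, and faster splicing merely rescales the signal, as an initiation change does. This requires slow degradation, which is unlikely in typical long mammalian introns.

Total RNA supplies a second equation with f = 1, so tile it too. Its calibrated control profile must be read first, because a decline implies kd > v. Slower splicing adds a constant, which matters most where signal is lowest. A total RNA ratio rising toward the 3' end thus indicates slower splicing if the control declines, and faster splicing if it rises, assuming kd is unchanged.

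Finally, constrain v independently and fit both ratio profiles for the changes in F and ks and one shared chromatin f.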